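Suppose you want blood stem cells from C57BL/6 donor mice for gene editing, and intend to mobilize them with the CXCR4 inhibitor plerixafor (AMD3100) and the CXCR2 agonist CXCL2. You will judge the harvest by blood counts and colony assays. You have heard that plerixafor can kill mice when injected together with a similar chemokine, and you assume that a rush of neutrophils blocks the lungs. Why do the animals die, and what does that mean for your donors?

Plerixafor injected at the same moment as CXCL1 kills mice quickly, even wild-type ones, whereas spacing the injections leaves them apparently well. This happens in marrow-reconstituted C57BL/6 animals, though laboratories do not all see the same outcome. The reason is unresolved, and blocked lungs are a guess. The spacing could be what matters, but so could the way the drugs are delivered. CXCL2 acts on the same receptor and may share the hazard, even in unirradiated donors.

First ask whether one agent would supply enough cells. If you need two, borrow the CXCL1 schedule: plerixafor at 5 mg/kg intraperitoneally, a 20-minute pause, and then the chemokine intravenously. The CXCL1 dose is 40 µg/kg, but CXCL2 will need its own dose confirmed.

Try this in a few continuously observed mice under approved humane endpoints, alongside vehicle and each agent alone. Count neutrophils at baseline and hourly for three hours, and assay colonies at your intended harvest time. Treat the remaining donors this way only if the pilot mice stay healthy and the pair outyields both single agents.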